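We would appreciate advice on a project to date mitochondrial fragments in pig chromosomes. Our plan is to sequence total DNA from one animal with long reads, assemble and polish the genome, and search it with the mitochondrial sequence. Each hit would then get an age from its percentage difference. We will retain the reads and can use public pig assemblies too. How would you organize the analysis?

Total DNA yields reads from both mitochondria and their nuclear insertions, and assembly software must tell them apart. Confusing them is probably why certain pig insertions appear about 2% diverged in some assemblies but 10% in most, and therefore roughly five times younger. Before dating, find each locus by its flanks in many assemblies and compare identities against one mitochondrial genome. Check unusually high copies against raw long reads extending from unique flanks into the insertion. Date consistent loci normally, and never let an outlier alone set an age.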